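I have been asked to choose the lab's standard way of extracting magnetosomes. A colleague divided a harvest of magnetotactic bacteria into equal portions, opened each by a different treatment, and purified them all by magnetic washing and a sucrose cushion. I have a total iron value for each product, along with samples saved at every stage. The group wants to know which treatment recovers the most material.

Before ranking these numbers, I need to ask what else follows a magnet. An unopened cell does, and it can get through repeated washes and 60% sucrose too. Only about 25–45% of its iron may be magnetite. A broken cell loses the remainder in the washes, whereas an intact one delivers everything to the assay. My weakest treatment could therefore come first.

What I need most is the unlysed fraction, u, for each portion. I will stain the saved samples with a permeant DNA dye and divide the cell count after disruption by the count before. Measured iron exceeds free magnetosome iron by the factor 1 + k × u / [f × (1 − u)]. I will let f, magnetite's share of iron, span 0.25–0.45, and k, recovery of cells relative to free magnetosomes, span 0–1. At 90% lysis and equal recovery, the excess is roughly 25–45%.

This is an unvalidated estimate, so I will use it only to decide which differences are too small to credit. I will also search many low-magnification electron microscopy fields. Any product containing cells gets disrupted, purified and assayed again.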